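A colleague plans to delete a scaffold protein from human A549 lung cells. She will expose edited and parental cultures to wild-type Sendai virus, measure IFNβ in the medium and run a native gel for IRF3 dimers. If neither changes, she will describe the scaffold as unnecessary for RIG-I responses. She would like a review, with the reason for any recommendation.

The plan most needs additional stimuli. Give both lines an established Sendai strain defective in the C or V antagonist beside the wild type, and separately transfect in vitro-transcribed double-stranded RNA. Look for partial losses. Read IL-6 separately from IFNα and IFNβ, following any fall with an NF-κB DNA-binding assay. Also blot for phosphorylation of IRF7, expressed equally in both lines.

The reason is that both her readouts would overlook TRAF6 in mouse embryonic fibroblasts. Without it, wild-type Sendai induces normal interferon and IRF3 still dimerises. Nevertheless, IL-6 is impaired, and the other stimuli yield less interferon.

That behaviour is established, but its cause is unknown. In particular, it has not been shown that the viral antagonists conceal the defect. Whether human cells or other proteins share the pattern is also open, which the additions will test for her case.

She should expand the experiment before calling the scaffold unnecessary, and credit it with a role in any impaired response that re-expression repairs.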